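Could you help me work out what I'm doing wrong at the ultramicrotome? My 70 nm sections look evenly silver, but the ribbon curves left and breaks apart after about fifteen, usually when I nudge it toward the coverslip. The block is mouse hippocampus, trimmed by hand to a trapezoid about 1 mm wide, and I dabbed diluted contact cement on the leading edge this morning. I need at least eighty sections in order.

Your leading and trailing edges are probably not parallel. Each section is then a slight wedge, so the ribbon curves toward the side where the edges converge and opens when pushed. Even silver sections suggest the cutting itself is fine.

- Retrim with a trimming diamond or glass knife on the microtome, making both edges clean and parallel. Aim for a face 0.5 to 1 mm wide and 0.3 to 0.4 mm high, so eighty sections span 24 to 32 mm. Check that this fits your boat and coverslip.
- Reapply thin cement to both the leading and trailing sides, keeping it off the face, and let it dry for at least 30 minutes. If a straight ribbon still separates, use fresh or less dilute cement.
- Submerge the coated coverslip in the boat before cutting, so the ribbon grows over it. Steer by moving the water with an eyelash, anchor one end at the waterline, then drain slowly with a syringe.

Cut ten test sections first, and retrim if you see any curve. If long ribbons remain fragile, collect four rows of twenty, recording their order as you go. Making one side of the trapezoid more slanted lets you orient any piece that drifts.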